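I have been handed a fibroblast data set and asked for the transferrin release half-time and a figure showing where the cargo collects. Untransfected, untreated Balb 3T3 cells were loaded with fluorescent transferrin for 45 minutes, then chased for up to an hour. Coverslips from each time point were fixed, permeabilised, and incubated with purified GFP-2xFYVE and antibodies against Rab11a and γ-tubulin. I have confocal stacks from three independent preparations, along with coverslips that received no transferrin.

Seeing 2xFYVE makes me check when it reached the cells. Expressed in living cells, it can sequester PI3P and act like a Vps34 inhibitor, scattering Rab11a and eliminating the pericentriolar recycling compartment. Transferrin still leaves at the usual rate, so neither a normal curve nor choosing dim cells would reassure me in that case.

Here, the purified protein was added after fixation. All trafficking had stopped before it bound any lipid, and nothing was done to reduce Vps34 activity. The probe cannot have rerouted the transferrin, so I need no expression series or inhibitor comparison. The ordinary analysis will do.

1. I will confirm that acquisition settings match across the chase, that the signal is unsaturated, and that the stacks cover whole cells.
2. I will outline cells, sum their transferrin fluorescence, and subtract background using the coverslips without transferrin.
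3. Within each preparation, I will divide the mean signal at each time by the mean at the start of the chase.
4. If a single exponential describes the decline, I will fit F(t) = P + (1 − P)exp(−kt), where P is the plateau. The half-time is ln(2)/k. I will report its mean and spread across the three preparations.
5. In the fully loaded cells, I will locate the centrosome by γ-tubulin and inspect the Rab11a around it, including the planes beneath the nucleus.
6. I will calculate three-dimensional Manders overlap as transferrin intensity in Rab11a-positive voxels divided by total transferrin intensity, using one thresholding rule throughout.

For the figure, I will choose a cell near the median overlap and show it beside the release curve. The GFP channel can go in as a stain for PI3P-positive endosomes, with the order of fixation and staining stated in the legend.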